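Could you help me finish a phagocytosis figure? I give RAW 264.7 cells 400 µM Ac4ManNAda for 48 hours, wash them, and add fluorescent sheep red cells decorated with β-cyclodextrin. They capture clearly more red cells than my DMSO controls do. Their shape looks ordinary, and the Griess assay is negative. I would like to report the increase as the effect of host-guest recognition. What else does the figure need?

You most need undecorated red cells, because your comparison changes both recognition and the macrophage's state. Without any cyclodextrin, your labeling conditions raise CD11b and push CD86 and F-actin about as high as lipopolysaccharide (LPS) does. Nitric oxide stays at baseline, so your Griess result cannot exclude this.

1. Check labeling and growth together at 24 and 48 hours across doses. The MTT signal may drop by about a third through slower proliferation. Repeat with equal cell numbers and a death stain before calling that toxicity.

2. Without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each up to 800 µM), 2 mM ManNAc to allow for poor uptake, and 400 µM Ac4ManNAc. Benchmark against 100 ng/mL LPS for 24 hours. Divide each marker's fluorescence by its vehicle value. Expect the free tags to reproduce part of the activation and ManNAc to do little. If neither sugar acts, that points to adamantane.

3. Profile CD11b, CD80, CD86, CD206 and nitrite before using the term M1. Quantify phalloidin by flow cytometry, since F-actin can rise without lasting pseudopodia. Add LPS afterward to confirm that nitric oxide and pseudopodia remain inducible, and compare glucose uptake after one and 48 hours of labeling.

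4. Split one labeled batch among undecorated, decorated, and amantadine-preblocked decorated red cells. Report decorated minus undecorated capture as recognition. Blocking should remove much of that gap, though reversible binding may leave some.

5. Report activation separately as labeled minus vehicle capture of undecorated red cells. Check whether pretreating macrophages with amantadine increases capture with dose.

An overnight rest cannot replace these controls, because CD86 and CD206 changes last at least 48 hours after washout. The evidence is limited to this line, and the mechanism is unknown. Acetylation and endotoxin have not been excluded, so keep the Ac4ManNAc arm and test your stock. These expectations also rest on permeabilized staining, so surface-only changes may differ in size.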